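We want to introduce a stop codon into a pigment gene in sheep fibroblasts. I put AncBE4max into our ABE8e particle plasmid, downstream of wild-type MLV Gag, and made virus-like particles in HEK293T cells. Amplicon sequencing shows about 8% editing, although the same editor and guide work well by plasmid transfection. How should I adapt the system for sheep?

Recode the fusion's Gag with human-optimized codons, because your human producer cells translate it. Native Gag can limit supply of the attached editor, a shortage that fast ABE8e may hide. Preserve the amino acids, editor and helper.

Make old and new particles together, measure Cas9 and p30 by ELISA, and run dose curves before comparing several sites at matched p30. Cargo may roughly double. If Cas9 per p30 and editing both increase, supply was limiting. The benefit is untested in sheep, so check it this way before blaming their DNA repair.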